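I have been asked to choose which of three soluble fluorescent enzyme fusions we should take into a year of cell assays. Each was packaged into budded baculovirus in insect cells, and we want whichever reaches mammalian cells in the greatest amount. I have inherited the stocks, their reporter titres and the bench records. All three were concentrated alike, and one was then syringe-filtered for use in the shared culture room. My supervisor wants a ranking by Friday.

I could end up rejecting our best fusion because of its handling. The filtered concentrate may deliver far less protein despite an almost intact titre, so matching titres will not make this fair. There is no established correction factor either. I will remake all three in parallel, filtering the supernatants while dilute, keeping everything aseptic afterwards and culturing samples for contaminants. Then I will rank them by cargo signal in cells at 4–8 hours, using the same non-saturating transducing dose. If that takes beyond Friday, the choice has to wait.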